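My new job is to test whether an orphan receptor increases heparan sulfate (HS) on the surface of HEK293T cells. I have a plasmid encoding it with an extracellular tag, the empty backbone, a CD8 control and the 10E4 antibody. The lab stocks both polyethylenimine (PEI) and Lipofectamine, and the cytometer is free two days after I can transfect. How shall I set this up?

Getting the DNA in means using a tool that touches the thing I want to measure. My instinct is to give every well the same amount and forget about it. But that assumes the tool's effect is independent of what I'm testing. If my test factor blunts it, the difference will be booked as the factor's own activity.

PEI sticks to HS proteoglycans and promotes their uptake, so backbone and CD8 cells would both be depleted. A receptor that preserved its cells' HS would look as though it had added some. That is probably what ephrin-B1 does. I can't know whether mine will, but equal PEI doses would never reveal it.

I'll therefore build the main comparison on Lipofectamine, with all three plasmids and an untreated well, harvested together without trypsin. The first thing to inspect is backbone against untreated, because a cationic lipid isn't automatically innocent. If staining drops, I'll try electroporation or an inducible stable line.

If I run PEI too, it gets the same three plasmids in parallel, and I'll use the tag to check for similar surface expression. A gain seen only there, heading back toward untreated levels, goes down as likely protection from PEI. I'll claim increased resting HS only if the receptor exceeds both controls and untreated cells with a delivery method that leaves the baseline intact.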